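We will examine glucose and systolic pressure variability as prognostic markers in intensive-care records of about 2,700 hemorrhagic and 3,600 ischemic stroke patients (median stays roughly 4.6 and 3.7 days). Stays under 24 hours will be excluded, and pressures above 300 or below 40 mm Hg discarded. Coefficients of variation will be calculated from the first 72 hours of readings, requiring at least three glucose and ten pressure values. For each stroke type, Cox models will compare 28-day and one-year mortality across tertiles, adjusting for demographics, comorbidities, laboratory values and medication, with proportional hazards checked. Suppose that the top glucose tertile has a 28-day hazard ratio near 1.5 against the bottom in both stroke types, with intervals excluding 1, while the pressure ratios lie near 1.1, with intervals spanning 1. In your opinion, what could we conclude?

A coefficient of variation expresses fluctuation relative to the patient's mean, here over a common early window. Could 72 hours misrepresent the whole stay? It covers roughly 65–80% of the median stays, and a prognostic marker needs to be available early. Later readings would make the measure depend more on recovery and length of stay, so the window suits the question.

You could conclude that high early glucose variability is associated with a roughly 50% higher 28-day mortality hazard in both stroke types, after the stated adjustments. Pressure variability shows no clear association, although a modest one remains possible. This supports glucose variability as a prognostic marker without establishing that reducing it improves survival.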